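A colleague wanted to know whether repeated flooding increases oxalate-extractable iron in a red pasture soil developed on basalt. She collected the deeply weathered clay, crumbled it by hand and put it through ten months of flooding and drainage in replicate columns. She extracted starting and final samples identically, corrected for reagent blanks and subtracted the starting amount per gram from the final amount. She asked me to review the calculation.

Her subtraction is sound. Starting values become misleading when the material is freshly crushed rock, whose initial extractability fades during leaching and can mask the growth of new phases. Her material is a mature clay, crumbled by hand, so secondary phases already dominate the extract and there are no freshly ground primary surfaces to wear away.

She should keep final minus initial, average it across columns and give its uncertainty. The result can be reported as the change in the soil's oxalate-extractable iron over the flooding cycles.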